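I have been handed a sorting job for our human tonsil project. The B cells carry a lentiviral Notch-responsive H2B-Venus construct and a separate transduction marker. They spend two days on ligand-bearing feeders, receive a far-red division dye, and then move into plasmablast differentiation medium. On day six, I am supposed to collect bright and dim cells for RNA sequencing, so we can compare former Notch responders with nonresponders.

Can I trust those tube labels? In mouse B cells, higher CD138 goes with more Venus-low cells even at the same division number. Around half of mouse marginal zone cells also begin dim despite plentiful Hes1, and they seem readier to differentiate. My sort might simply compare plasmablasts with less differentiated cells.

That knowledge is correlative and rests on one mouse line, so our human construct needs its own pilot.

I will inspect Venus as the cells leave the feeders, splitting at the valley if there are two peaks. I will measure HES1 and DTX1 in both fractions. High levels in dim cells would make me doubt the label "nonresponder," although other pathways can drive these genes.

Next I will grow the fractions separately and compare Venus-low percentages across CD138 levels within each generation. After subtracting background, I expect F0/2^n from dilution, given starting signal F0 and n divisions. Wherever that prediction is detectable, lower readings would suggest additional loss.

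If dimness follows differentiation, I will not assign response history from day-six brightness.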